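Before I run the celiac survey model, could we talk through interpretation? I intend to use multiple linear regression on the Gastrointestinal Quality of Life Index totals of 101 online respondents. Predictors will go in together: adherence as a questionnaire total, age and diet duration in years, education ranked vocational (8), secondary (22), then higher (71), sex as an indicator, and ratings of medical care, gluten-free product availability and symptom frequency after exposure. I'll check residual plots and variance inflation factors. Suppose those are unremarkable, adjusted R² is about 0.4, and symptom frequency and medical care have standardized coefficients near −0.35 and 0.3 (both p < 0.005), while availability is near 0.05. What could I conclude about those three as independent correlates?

Let's look first at education, since ranking it assumes equal steps. For that to distort our three coefficients, the unmodeled part would need to be strongly related to both quality of life and those predictors. With only eight vocational respondents, the ranking already captures most of the contrast, so it is very unlikely to erase coefficients around 0.3. We can confirm that by refitting with two indicators.

Next, we notice that the index is largely made of symptom items, so its association with symptom frequency partly reflects shared content. Frequency after exposure isn't the same as recent symptom burden, though, and the overlap limits how we explain the association without removing it.

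We can therefore conclude that more frequent symptoms go with lower quality of life, and better-rated care with higher quality of life, each independently of the other included predictors, assuming higher ratings mean more symptoms and better care. The sizes are about 0.35 and 0.3 standard deviations per standard deviation of predictor, in a model explaining about 40% of the variance. Availability shows no evident independent association, although a rough interval of −0.1 to 0.2 leaves room for a small one. These are cross-sectional correlates among our respondents, with causal direction unsettled.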